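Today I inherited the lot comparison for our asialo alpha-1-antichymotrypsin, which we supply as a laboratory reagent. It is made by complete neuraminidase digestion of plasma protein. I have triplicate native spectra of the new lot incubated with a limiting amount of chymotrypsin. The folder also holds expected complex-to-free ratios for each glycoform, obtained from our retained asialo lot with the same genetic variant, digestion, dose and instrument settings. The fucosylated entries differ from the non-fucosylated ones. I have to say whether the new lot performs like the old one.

I should use the folder's values as they stand, with a separate reference for each glycoform. The reason I paused is that neuraminidase can silence a sugar without removing it. In antitrypsin M1V, core fucose stops favoring elastase complexes once the sialic acids are gone, so references from untreated protein overstate that form's relative binding after digestion.

That error requires a comparison across treatment states, and I have none. The reference lot was desialylated just as the new one was, and the asialo protein is itself the product I am judging. Whatever the enzyme does to binding is already built into the expected numbers. Nor are the unequal entries suspicious, since antichymotrypsin keeps glycan-dependent differences after desialylation.

I will divide complex intensity by free inhibitor intensity for every assigned glycoform, average the replicates, and compare each mean and its uncertainty with the corresponding entry under our normal tolerance. An untreated arm would add nothing to this decision. My report will state whether the two asialo lots agree in these intensity ratios.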